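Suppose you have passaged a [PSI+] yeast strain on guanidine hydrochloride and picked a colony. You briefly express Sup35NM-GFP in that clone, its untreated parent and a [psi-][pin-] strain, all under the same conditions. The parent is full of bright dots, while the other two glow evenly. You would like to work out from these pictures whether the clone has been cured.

Begin with where the light comes from. Newly made Sup35NM joins any existing Sup35 aggregates and carries its tag with it. Each image is therefore the sum of concentrated light from bound reporter and evenly spread light from soluble material.

It follows that a cell can look uniform either because it has no aggregates or because too little of its fluorescence reaches them. The second case arises with Sup35NM-mCherry, which usually leaves [PSI+] cells diffuse, probably through cleavage into soluble fluorescent pieces. A reporter failing in that way would also leave a known carrier diffuse, which gives us a test.

Here the tag is GFP, and the parent displays dots under the very same induction. The reporter can evidently reveal this prion variant in this background, so the ordinary inference holds.

For each culture, calculate f = cells with foci / fluorescent cells counted, keeping rings and rods separate. With the clone's f near the negative control's and far below the parent's, score it [psi-]. Confirm as usual by checking that SDS-resistant Sup35 is gone.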